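A microbiologist would naturally assume that cutting off a sugar's supply is as good as preventing its attachment to the cell surface. Yet colicin N, an antibacterial protein needing that sugar, makes supply mutants leak potassium almost normally, while attachment mutants don't leak. Possibly a little receptor survives, and that suffices.

The general point is that two ways of disabling a pathway need not be equally complete, and a sensitive assay can make the difference enormous.

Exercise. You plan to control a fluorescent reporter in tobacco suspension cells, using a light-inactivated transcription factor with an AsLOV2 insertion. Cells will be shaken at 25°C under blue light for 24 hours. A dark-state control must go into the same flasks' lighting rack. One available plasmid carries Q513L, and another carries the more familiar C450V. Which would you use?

Solution. The options interrupt one pathway at different points, so one may let a signal through. C450V resembles the supply mutant: it stops the initial flavin adduct, but photoreduction may provide a bypass. Q513L disrupts the subsequent relay. A day's reporter accumulation could enlarge any bypass, lowering the control's output and making the true switch seem feeble beside it.

Use Q513L. The analogy alone cannot rank the mutants, but in human cells lit overnight, C450V can retain about twentyfold switching out of the wild type's roughly 150-fold, while Q513L can lose it entirely.

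Published experience is mixed, and plant cells may differ. Test Q513L, the parent and the factor lacking AsLOV2 for 24 hours in both light and darkness, subtracting the fluorescence of untransformed cells. Require a dark/light ratio near one. Since a dead protein would also pass that test, require output like the unlit parent's as well.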